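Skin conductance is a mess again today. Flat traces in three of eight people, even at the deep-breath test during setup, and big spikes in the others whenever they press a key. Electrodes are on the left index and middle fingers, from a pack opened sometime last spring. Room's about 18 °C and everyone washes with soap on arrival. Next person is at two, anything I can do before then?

Yes, open a fresh pack of electrodes, warm the room and drop the soap. Dried gel is my first suspect, since poor contact can produce both flat traces and movement spikes. Cold, freshly soaped hands will shrink responses further.

Before two, I'd do these in order:

- Turn the heating up now, aiming for 22 to 24 °C, and give the participant time to warm their hands.

- Use fresh electrodes made for skin conductance. If you have none, add isotonic electrode paste to the old ones, or borrow some. Avoid ECG or EEG gel, which is usually too salty.

- Have them rinse with lukewarm water only and dry gently, with no alcohol or abrasion. Attach the electrodes ten minutes before recording so the gel can soak in.

- Move all key presses to the right hand, if they aren't there already. Rest the left on a cushion off the keyboard desk, and tape the leads at the wrist with some slack.

Then test it on yourself, comparing old and new electrodes if there's time. You should see a level of roughly 2 to 20 microsiemens and a smooth rise starting one to three seconds after a sharp breath. A reading near zero points to contact or a broken lead. If fresh electrodes don't fix that, swap the leads and check the gain and range.

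For the spikes, press a key, then wiggle the leads, then have someone else press the key while you sit clear of the desk. An instant spike with your own movement is mechanical, while one from their press suggests electrical or trigger crosstalk, so separate those cables. A smooth, delayed rise is a real response to pressing, which you can model in the analysis.

If the two o'clock participant is still flat, move to the palm below the thumb and little finger, wait five minutes and retest. Around one in ten people barely respond, so if that fails, note it and collect their behavioural data anyway.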